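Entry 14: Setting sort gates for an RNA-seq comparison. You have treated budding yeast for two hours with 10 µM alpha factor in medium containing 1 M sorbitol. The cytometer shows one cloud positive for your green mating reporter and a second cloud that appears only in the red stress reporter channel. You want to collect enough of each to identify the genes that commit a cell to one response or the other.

Check whether the red cloud is alive before sorting. Dead yeast can glow red, so your gene list could simply describe dying. Although sorbitol alone is well tolerated, expect about one cell in three to die once pheromone is included. Repeat using 0.75 M KCl, which usually spares over nine in ten. Confirm this for your strain by counting several hundred doubly treated cells in 0.01% methylene blue, where dead cells turn blue. Set a viability gate that uses neither reporter, and sequence the red population only if it persists.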